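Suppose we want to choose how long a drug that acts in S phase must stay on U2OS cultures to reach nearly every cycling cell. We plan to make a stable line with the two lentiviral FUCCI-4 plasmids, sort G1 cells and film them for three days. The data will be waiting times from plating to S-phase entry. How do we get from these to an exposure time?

A quick estimate would make the exposure too long if the G1 gate took the brightest cells. To see why, consider what produces each waiting time.

First, the gate chooses the cell. U2OS cells brightest for both Cdt1 and SLBP resemble G1 cells but carry quiescence or senescence markers and cycle markedly later. If they contribute a fraction f of recorded entries, with an average extra delay D, then

observed mean = (1 − f)T + f(T + D) = T + fD,

where T is the mean wait of cycling G1 cells. More cells will not shrink fD, and late entries stretch the very tail that sets your exposure.

Second, the line sets T. Stable H1-Maroon1 may slow U2OS proliferation, so T itself could exceed the parental value. Cdt1, SLBP and Geminin resolve all four phases without it.

Therefore, delete H1-Maroon1 before packaging, and confirm normal growth beside parental cells over three to four days. Sort low-Geminin, low-Cdt1, moderate-SLBP cells, excluding the double-bright group. Set the exposure from the upper end of those cells' waiting times.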